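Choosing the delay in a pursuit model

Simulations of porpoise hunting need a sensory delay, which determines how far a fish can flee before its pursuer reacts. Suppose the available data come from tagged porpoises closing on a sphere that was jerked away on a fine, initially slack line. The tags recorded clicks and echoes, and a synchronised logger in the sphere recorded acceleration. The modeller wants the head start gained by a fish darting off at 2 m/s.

Head start equals escape speed multiplied by latency, so the answer depends on when the latency clock starts. The logger registers line tightening and sphere rotation, which leave the echo almost unchanged. This phase can last around 100 ms, as long as the reaction itself. Including it would give the fish a spurious 20 cm.

Derive the delay acoustically. Plot each click's echo envelope as a column, with range = sound speed × echo delay / 2. In trials where the sphere draws a sharp V, put zero at the apex. Find the proportion of inter-click interval changes that are positive in 50 ms bins, and take the first bin after zero that exceeds chance. Obtain chance from 1,000 random trial pairings, transferring one trial's delay between buzz start and zero to the other's buzz.

The logger supplies pull strength, as gravity-free root-mean-square acceleration over the 500 ms following the first transient. Report this, because the delay applies to fast escapes. Since the apex slightly follows the first translation, also run the model with latency from the first slope change if turns are rounded.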